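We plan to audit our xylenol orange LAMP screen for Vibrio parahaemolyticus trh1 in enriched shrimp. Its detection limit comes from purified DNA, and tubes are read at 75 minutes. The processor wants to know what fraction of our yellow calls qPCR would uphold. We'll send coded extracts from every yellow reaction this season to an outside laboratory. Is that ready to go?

Your signal comes downstream of the event you're detecting, which invites missed positives. A therapeutic adenovirus can similarly enter mouse tumour cells and stall before any reporter lights up. In your assay, one primer set can amplify in shrimp extract without lowering the pH enough to turn yellow, even with an excellent limit on purified DNA.

That misleads people when they treat unchanged tubes as true negatives. Your calculation never uses those tubes. You may well miss some trh1, but a missed sample belongs in neither the numerator nor the denominator of the fraction requested.

Go ahead as written, with no need to add spiked shrimp or retest negatives for this audit. Divide the qPCR-confirmed yellow calls by all yellow calls, and report that fraction with its confidence interval.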